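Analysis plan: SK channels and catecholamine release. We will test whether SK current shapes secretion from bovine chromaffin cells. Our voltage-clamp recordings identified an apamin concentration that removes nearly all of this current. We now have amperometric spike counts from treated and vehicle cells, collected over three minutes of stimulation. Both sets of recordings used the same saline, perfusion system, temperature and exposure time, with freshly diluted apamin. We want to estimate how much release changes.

The usual approach is to reuse the dose from the current recordings, which can fail when cells are assayed in culture medium. Even serum-free medium can weaken a blocker within minutes, so block would then need measuring with drug incubated in that medium. Here, release was measured in the recording saline under matching conditions, and the existing calibration applies. We will therefore compare spike counts between apamin and vehicle as usual, reporting the difference and its confidence interval across preparations. A narrow interval around zero will count against a substantial role for SK current.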